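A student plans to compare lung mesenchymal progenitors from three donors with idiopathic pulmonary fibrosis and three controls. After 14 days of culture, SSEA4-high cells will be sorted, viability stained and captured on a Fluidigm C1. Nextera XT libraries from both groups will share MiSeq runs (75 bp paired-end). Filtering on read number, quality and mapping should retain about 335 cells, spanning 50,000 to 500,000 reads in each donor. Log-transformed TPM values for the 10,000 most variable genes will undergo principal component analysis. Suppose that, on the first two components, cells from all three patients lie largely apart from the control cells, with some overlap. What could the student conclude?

Deeper sequencing detects more genes, so read depth can shape the leading components. To create this separation, however, depth would have to differ systematically between patients and controls. Here, every donor spans the same tenfold range, both groups share sequencing runs, and TPM adjusts for library size. Remaining depth effects should mainly spread cells within each group. The pattern also holds across all three patients, so one unusual donor does not explain it.

The student can conclude that, in these donors, cultured SSEA4-high progenitors from fibrotic lungs have a transcriptional profile largely distinct from that of controls, evident after 14 days in culture, with some cells resembling control cells.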